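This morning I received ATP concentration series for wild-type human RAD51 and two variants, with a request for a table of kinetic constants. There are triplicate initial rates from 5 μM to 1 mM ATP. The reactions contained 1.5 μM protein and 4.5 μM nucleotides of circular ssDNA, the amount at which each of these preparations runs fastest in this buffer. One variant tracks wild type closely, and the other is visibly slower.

Can I trust the variant that matches wild type? Such a match is doubtful when DNA is in large excess, because wild-type RAD51 then runs below its maximum and a slower protein can appear equal to it. Here, 4.5 divided by 1.5 gives 3 nucleotides per protomer, and all three preparations are at their fastest there. The comparison is already fair, so I have no reason to request more DNA conditions.

I will go straight to the standard analysis. For each protein, I will fit the background-corrected rates by nonlinear regression to v = kcat[E][ATP]/(Km + [ATP]), setting [E] to 1.5 μM. After inspecting the residuals, I will list kcat, Km and kcat/Km with confidence intervals and put the reaction conditions in the legend.

If the first variant's constants agree with wild type within reasonably tight intervals, I will describe its ssDNA-stimulated ATPase as normal under these conditions. For the second, the fit will show whether the difference lies in turnover, Km or both. The table can go back today.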